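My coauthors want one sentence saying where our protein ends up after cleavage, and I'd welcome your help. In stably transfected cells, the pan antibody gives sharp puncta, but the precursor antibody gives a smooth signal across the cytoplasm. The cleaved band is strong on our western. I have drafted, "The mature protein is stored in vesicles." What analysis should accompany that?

For now, write, "The vesicles contain protein lacking an accessible precursor epitope." The western establishes that cleavage happens somewhere. Those puncta could still be precursor whose epitope is tucked away until you denature it.

To say more, you need to see what cells without the cleaved form look like. Try your mock transfectants, verifying on a reducing gel that they have precursor and no visible product. Give both lines the same staining and microscope settings, with at least three separate cultures each.

Sum each stack, exclude the nucleus, and express the cytoplasmic standard deviation as a percentage of the mean for both antibodies. Also correlate each with a vesicle marker in 3D using Pearson's coefficient.

Should the pan antibody remain more vesicular in the mocks, keep the cautious sentence. Should the difference vanish, test your original claim with a cleaved-end antibody.

Hidden epitopes are a plausible but unproven explanation for such patterns, so make sure knockout cells are blank and both antibodies recognize the native and transfected proteins.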